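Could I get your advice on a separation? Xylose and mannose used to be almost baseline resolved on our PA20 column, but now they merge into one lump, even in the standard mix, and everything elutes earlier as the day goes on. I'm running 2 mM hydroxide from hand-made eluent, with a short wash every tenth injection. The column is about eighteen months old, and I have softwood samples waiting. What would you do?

My best bet is carbonate building up on the column. At 2 mM, hydroxide is too weak to displace it, so retention shrinks between washes and xylose and mannose merge. I'd remake the eluent and regenerate after every injection before blaming the column's age.

1. Make fresh eluents from 50% sodium hydroxide solution and degassed 18 megohm water. Pipette from the middle of the unshaken bottle, avoid pellets because they carry carbonate, and keep everything under helium or nitrogen.
2. Wash the column with 200 mM hydroxide for an hour or two, with the detector cell bypassed.
3. Add 10 minutes at 200 mM to every run, followed by 15 to 20 minutes at 2 mM. Keep this timing identical, since retention depends on it, and disregard the first run.
4. Inject the standard five or six times. If resolution returns and retention holds within about 1 to 2%, start your samples, with a standard every eight to ten injections.

If retention is steady but the pair still overlaps, try 1 mM hydroxide and adjust the column temperature in steps of about 5 °C, watching the other sugars too. Inject a more dilute standard to exclude overload.

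If retention stays short, suspect fouling by sulfate or lignin-derived material from earlier hydrolysates, and follow the manual's stronger cleanup. If peaks are broad or tailing, run the standard without the guard, and replace the guard if they sharpen. I'd buy a new analytical column only if cleaning fails and it still misses its original test chromatogram under the stated conditions.

Meanwhile, freeze the softwood hydrolysates. Mannose and xylose are both substantial in them, so splitting that lump by integration won't give trustworthy numbers. Dilute them well before injection, since sulfate also shortens retention, and add fucose as an internal standard. If they can't wait, a lead-form column with RI detection will handle neutralized samples, as will GC of alditol acetates.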